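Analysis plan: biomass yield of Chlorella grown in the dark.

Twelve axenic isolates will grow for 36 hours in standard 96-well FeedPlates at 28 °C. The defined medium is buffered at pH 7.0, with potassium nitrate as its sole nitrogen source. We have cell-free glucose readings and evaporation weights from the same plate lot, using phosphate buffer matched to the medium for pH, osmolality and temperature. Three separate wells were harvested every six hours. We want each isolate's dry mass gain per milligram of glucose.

A matched buffer misleads when the standard silicone matrix is used with a medium containing ammonium. Measurable delivery then drops by about half at roughly 20 mM and above, so the buffer overstates the feed. Here the only nitrogen source is potassium nitrate, which causes no such reduction. The buffer already matches the medium's osmolality, pH and temperature, so we will use the existing calibration as it stands.

1. We will calculate the liquid volume at each harvest from the weighing records and multiply it by the glucose concentration. This prevents evaporation from being counted as release.

2. We will plot glucose mass against time, showing all three wells. Differences of around 10% between wells are ordinary. If the curve flattens late in the run, we will restrict the fit to its straight portion and use the measured masses for later times.

3. We will fit m = v × t + m0, where m is glucose mass per well, v is the release rate and t is time. The intercept m0 represents the initial burst. Both parameters will come from our own buffer data, and we will report their confidence intervals.

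4. We will confirm that the cultures become glucose-limited, as shown by almost no residual glucose and a low, level oxygen transfer rate after the batch phase. Isolates that never reach this state will be flagged. We will also record final pH to confirm that the buffering held.

5. We will calculate consumption as the glucose released by 36 hours minus the glucose remaining in the culture.

6. We will divide each well's dry mass gain by its consumption and report the mean for each isolate. The uncertainty will include both the scatter among cultures and the error in the release estimate.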